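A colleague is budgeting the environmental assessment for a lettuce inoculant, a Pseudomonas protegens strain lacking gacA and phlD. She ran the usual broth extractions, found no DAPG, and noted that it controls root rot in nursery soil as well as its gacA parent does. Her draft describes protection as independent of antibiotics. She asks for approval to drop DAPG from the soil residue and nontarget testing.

Keep DAPG in the budget for now. Dropping it assumes that the inoculant makes none in soil, which these data cannot establish. PhlD supplies phloroglucinol, but PhlABC completes the antibiotic and can remain active without GacA. If the nursery soil provides phloroglucinol, both strains could make DAPG and protect equally.

The deciding comparison needs an in-frame phlA deletion in the gacA parent. Test it beside the existing two strains in nursery soil. Also plate all three with and without 50 µg/mL phloroglucinol, checking that this dose is not inhibitory. Include solvent and phloroglucinol-only controls, and measure inhibition and DAPG.

If only the phlA mutant protects less and cannot be rescued by feeding, the inoculant probably makes DAPG in use, and the testing should stay. Confirm with complementation and root counts. If protection is unchanged, DAPG is probably unnecessary for efficacy, although residues could still form.

Soil production by this route has been inferred from mutants, so measure phloroglucinol and DAPG directly in treated and untreated soil. Meanwhile, the draft should claim only that phlD is dispensable.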